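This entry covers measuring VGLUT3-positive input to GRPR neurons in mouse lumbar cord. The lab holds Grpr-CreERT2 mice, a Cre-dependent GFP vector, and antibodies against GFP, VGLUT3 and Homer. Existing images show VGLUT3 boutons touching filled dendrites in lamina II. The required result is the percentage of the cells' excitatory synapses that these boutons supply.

Counting Homer puncta is customary, but it misses many synapses on GRPR neurons, despite good surrounding staining and undiminished Homer1 mRNA.

1. Co-inject Cre-dependent PSD95-tagRFP and GFP vectors, so that synapse detection is independent of Homer.
2. Give tamoxifen on day four or five to activate recombination, and allow expression until about day 18.
3. Use only doubly labelled dendrites, because some cells take up one vector.
4. Sample tagRFP puncta throughout the arbors with VGLUT3 hidden, to avoid selection bias.
5. Reveal VGLUT3 and calculate the percentage of sampled puncta apposed, which estimates this input's share.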